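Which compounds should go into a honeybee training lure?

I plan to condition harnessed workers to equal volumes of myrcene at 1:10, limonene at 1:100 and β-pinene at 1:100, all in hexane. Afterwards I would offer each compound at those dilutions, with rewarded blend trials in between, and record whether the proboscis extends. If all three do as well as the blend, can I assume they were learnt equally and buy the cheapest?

Your myrcene is ten times as concentrated as its partners, which gives it an advantage in learning. Yes/no scores can hide that. At 1:1000, presented first, only the dominant compound draws about as many responses as the blend, yet all three do in later tests at 1:100 and 1:10. A tie there could have you buying a weakly learnt compound.

Check in separate bees that each odorant can be learnt and discriminated at 1:1000. Then test all three, unrewarded, at 1:1000 before anything stronger, and shortlist your lure compound from those scores.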